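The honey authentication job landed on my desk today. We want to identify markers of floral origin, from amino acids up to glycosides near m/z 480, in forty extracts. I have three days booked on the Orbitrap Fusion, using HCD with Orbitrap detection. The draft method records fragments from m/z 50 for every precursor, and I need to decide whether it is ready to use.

That start puts my glycosides at risk. A Fusion detects fragments well only up to about five times the first mass, so 50, though fine on a Q Exactive, would weaken identifying ions above 250. I will use 85, reaching roughly 425, and collect the small amino acid fragments in a separate run from 50. Since not every lab sees this effect, I will first inject a glycoside standard at both starts, changing nothing else, and see whether its heavy ions gain absolute intensity at 85.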